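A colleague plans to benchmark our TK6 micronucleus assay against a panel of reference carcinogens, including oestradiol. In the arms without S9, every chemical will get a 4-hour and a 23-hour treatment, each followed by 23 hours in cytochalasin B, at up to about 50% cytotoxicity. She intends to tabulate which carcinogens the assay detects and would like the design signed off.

The oestradiol entry needs another arm. Both planned treatments will come out negative, although oestradiol induces micronuclei in TK6 cells at 40 µM and above when exposure lasts 48 hours.

She should treat for 48 hours at concentrations covering 40–60 µM, wash, and allow 23 hours in 4.5 µg/ml cytochalasin B. Relative population doubling, measured in parallel flasks without the blocker, should stay above roughly 50%. The second day adds little cytotoxicity, so she can use much the same concentrations as for 23 hours.

Why should an extra day matter? The cause hasn't been pinned down. By 23 hours, 60 µM oestradiol raises p21 mRNA more than tenfold and cells accumulate in G1. Arrested cells may need longer to go through mitosis with the compound present, or the later harvest may just let cells damaged earlier divide. The longer treatment works in either case.

Approve the design with that arm added for oestradiol and reported separately. Keep the usual schedules for the other chemicals unless something specific points to a late response.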